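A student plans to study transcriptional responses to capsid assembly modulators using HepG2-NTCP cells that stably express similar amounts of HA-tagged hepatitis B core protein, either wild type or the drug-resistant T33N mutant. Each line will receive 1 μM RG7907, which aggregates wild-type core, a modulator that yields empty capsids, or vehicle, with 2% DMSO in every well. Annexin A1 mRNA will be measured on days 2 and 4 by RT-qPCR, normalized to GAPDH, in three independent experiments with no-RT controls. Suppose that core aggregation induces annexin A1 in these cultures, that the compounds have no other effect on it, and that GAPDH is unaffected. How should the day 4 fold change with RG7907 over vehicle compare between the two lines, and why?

Let's start with what relative RT-qPCR was built for: intact RNA from comparable cell populations, with a steady reference and a target measurable in both conditions. We are given steady GAPDH, and the 2% DMSO is matched throughout, so we need to check the populations and the target.

Aggregated core can kill cells, so by day 4 we might be sampling the weaker responders in the treated wild-type wells. To erase the difference, though, nearly all induced cells would have to detach before harvest. With core expressed across a stable line and the drug continuously present, the attached cells should still contain aggregates. Some flattening is plausible, and the day 2 sample will help us spot it.

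We also need a measurable denominator. If annexin A1 is scarce in vehicle-treated HepG2 cells, late Ct values will make the size of the fold change imprecise. That would hide induction only if the treated samples also stayed near the detection limit, and the raw Ct values and no-RT controls will show us where we stand.

Then we might ask whether a cancer line responds as normal hepatocytes would. It may not, but induction in these cultures is our premise, and both lines share that background. This affects how far we generalize and leaves the comparison intact.

So we expect a clearly larger day 4 fold change in the wild-type line, above 1, with T33N staying near 1, each relative to its own vehicle. RG7907 aggregates wild-type core and thereby induces annexin A1, whereas T33N alters the drug-binding pocket and should largely escape aggregation at 1 μM. Any residual sensitivity would give only a smaller rise. Similar core levels exclude abundance as the explanation, and the empty-capsid modulator should stay near 1 in both lines because it does not aggregate core.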